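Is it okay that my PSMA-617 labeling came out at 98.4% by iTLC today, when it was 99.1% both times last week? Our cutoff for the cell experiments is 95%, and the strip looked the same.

Yes, that's fine, so go ahead with the cell experiments. At 98.4% you are comfortably above your 95% cutoff, and a difference of 0.7 percentage points is within ordinary variation for labeling and iTLC. Spot size, background subtraction and where you cut or integrate the strip can each move the result that much.

There's no need to repeat the strip or purify. Just log the value with the radionuclide lot and age, which would be the first things to check if you ever saw a steady decline over several runs.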